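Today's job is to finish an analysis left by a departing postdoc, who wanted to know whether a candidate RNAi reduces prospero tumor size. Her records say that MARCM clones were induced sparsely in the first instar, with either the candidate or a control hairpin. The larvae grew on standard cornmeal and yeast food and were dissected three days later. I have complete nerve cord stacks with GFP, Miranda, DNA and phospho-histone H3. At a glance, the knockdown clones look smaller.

My first decision is what should define a clone's boundary. I would distrust GFP if these were late-induced clones held for a week in larvae unable to pupariate. In that setting, prospero neuroblasts become quiescent-like, and many go dark while remaining Miranda-positive. I would then need to identify them independently of the reporter.

Her clones, however, had three days of growth during ordinary larval development. There was no extended larval period in which they could arrest and lose their label. GFP is the appropriate boundary, and I'll use the routine analysis.

First, I'll have the filenames coded so that I score without knowing the hairpin. I'll also confirm from the metadata that both groups were imaged with the same settings.

Second, I'll segment the GFP signal in three dimensions, applying one thresholding rule throughout. I'll inspect the outlines and flag clones that touch a neighbor or run off the stack, handling them identically in both groups.

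Third, I'll record each clone's volume and count the Miranda-positive neuroblasts within it, using DNA to separate adjacent cells. Having both measurements will tell me whether a smaller clone holds fewer neuroblasts or merely takes up less room.

Fourth, I'll calculate the mitotic index as phospho-histone H3-positive clone neuroblasts divided by all clone neuroblasts. I'll note the number of clones in each cord as well.

Fifth, I'll average the clone measurements within each animal, since clones sharing a larva aren't independent. Then I'll decode the files and report the difference between hairpins with a confidence interval.

If the knockdown clones contain fewer neuroblasts, I'll write that the RNAi reduces tumor size at this stage. A lower mitotic index would point toward reduced proliferation as a reason. The existing stacks are enough for this comparison, so I can start this afternoon.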